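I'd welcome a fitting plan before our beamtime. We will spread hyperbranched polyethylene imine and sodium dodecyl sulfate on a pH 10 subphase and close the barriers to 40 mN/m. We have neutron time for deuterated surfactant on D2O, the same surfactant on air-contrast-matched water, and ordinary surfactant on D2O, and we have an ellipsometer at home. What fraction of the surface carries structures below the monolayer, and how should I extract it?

Expect a single structure to fit awkwardly. For these films, your last two combinations jointly give about 40% coverage of polymer-wrapped patches, while the first resolves none.

Share thicknesses and the monolayer, including bound polymer, with equimolar chains and headgroups. Fit common coverage, then release each curve individually, permitting zero. If a release clearly helps, retry common coverage with different plausible polymer profiles and proton exchange fractions. Keep it common whenever it fits about as well. Otherwise, assuming the first curve is the misfit, let its patches and their underlying polymer reach zero, and tie both across the others.

"How far can I trust that, and what if it doesn't hold up?"

It gives a workable fit for these films, but cannot prove that deuteration removes patches. Run ellipsometry on repeat films of each composition at 40 mN/m, subtracting the bare liquid and averaging over time. A reproducible shift of the fitted size supports a real difference. If signals match, revisit the model and that curve's sensitivity. If scatter swamps the expected shift, report "no structures resolved" and claim no isotope effect.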